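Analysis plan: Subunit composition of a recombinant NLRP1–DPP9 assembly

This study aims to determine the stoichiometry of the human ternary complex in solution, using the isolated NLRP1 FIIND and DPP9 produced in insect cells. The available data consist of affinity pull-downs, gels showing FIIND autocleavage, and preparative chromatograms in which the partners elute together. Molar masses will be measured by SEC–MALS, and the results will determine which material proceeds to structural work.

The primary comparison will be between preparations made with and without separately expressed UPA. Cleaved FIIND holds together too firmly to furnish enough free UPA. The existing data cannot establish ternary assembly, because weak binary binding also produces pull-down and coelution, although it falls apart during SEC–MALS.

Both cultures will receive DPP9 and cleavable GST–FIIND (1064–1376, M1184V). The test culture will also receive SUMO–UPA, joined directly at residue 1213 to yield the native N-terminus. After GST capture, tag removal and gel filtration, complex fractions free of void material and oligomers will be injected at 0.5–1 mg/ml.

The parts of any double peak will be fitted individually. We will assign 190–200 kDa to bare DPP9 dimer, the expected control result. We will accept ternary assembly if a leading species of about 250–265 kDa depends on added UPA. That mass matches one loaded protomer, while two would give about 306 kDa.

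Because findings elsewhere are mixed, the control will test this dependence in our hands. Stoichiometry will be reported as an inference from partly resolved peaks at the concentration tested.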